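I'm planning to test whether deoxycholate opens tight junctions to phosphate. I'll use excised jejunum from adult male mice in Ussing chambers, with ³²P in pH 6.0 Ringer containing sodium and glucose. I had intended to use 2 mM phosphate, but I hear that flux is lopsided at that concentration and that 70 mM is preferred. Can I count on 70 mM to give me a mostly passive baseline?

Yes. Yours is the very preparation for which that advice holds. At 2 mM, mucosal-to-serosal flux outruns the opposite flux, so permeability based on absorption is inflated. The surplus is most likely carried by a transporter, with NaPi-IIb the leading candidate. At 70 mM, much more phosphate crosses, at about the same rate either way. Transporters have a ceiling and diffusion keeps growing with concentration, so any active component left is a small part of the total.

Equilibrate for 30 minutes at 37 °C with oxygenation, then add 70 mM NaH₂PO₄ and tracer to the donor bath. Sample the receiver at 0, 60, 90 and 120 minutes. Divide the steady rate of phosphate appearance by exposed area and donor concentration to get permeability.

Rodent gut contents normally hold roughly 6–35 mM, so this won't give the passive share in a living mouse. Any lower concentration you add needs its own comparison of both directions at 0 mV. For deoxycholate against vehicle, go ahead at 70 mM.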